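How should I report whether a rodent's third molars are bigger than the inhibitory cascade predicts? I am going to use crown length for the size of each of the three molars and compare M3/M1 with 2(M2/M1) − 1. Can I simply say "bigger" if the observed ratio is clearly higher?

You are letting length stand for size, and that choice can decide the answer. In cotton mice, third molars overshoot the prediction in length while undershooting it in length-times-width area. Your species may or may not do likewise, and there is no settled reason to prefer either measure.

With lengths alone, you could claim only "longer than predicted." Since you haven't started, take each crown's maximum width too, apply your formula separately to lengths and areas from the same individuals, and report which way each one departs.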